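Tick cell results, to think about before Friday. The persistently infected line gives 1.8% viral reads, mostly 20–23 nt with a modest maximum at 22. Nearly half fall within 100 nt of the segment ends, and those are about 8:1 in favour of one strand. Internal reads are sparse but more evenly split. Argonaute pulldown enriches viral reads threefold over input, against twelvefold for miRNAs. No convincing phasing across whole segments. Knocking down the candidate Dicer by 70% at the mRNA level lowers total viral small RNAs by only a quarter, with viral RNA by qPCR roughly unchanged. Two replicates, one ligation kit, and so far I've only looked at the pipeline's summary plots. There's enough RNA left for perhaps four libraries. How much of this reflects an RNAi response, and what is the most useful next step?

My best guess is a modest RNAi response plus a larger population of something else. The 22 nt peak and balanced internal reads fit tick siRNAs. The biased terminal reads could be diced panhandles, viral mRNA ends, abortive polymerase products, protected fragments or ligation favourites. Threefold enrichment could mean only a minority is loaded, and the knockdown is inconclusive because residual Dicer and stable siRNAs could mask an effect.

I'll reanalyse the existing reads before spending any RNA:

1. I'll split terminal from internal reads and compare length, strand and 5′ base. A few dominant sequences would make me suspect ligation bias or discrete viral fragments.
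2. I'll realign with soft clipping, counting clipped bases in read length. In LCMV, 20 to 21 nt terminal fragments with a non-templated 5′ G appear largely Dicer-independent yet co-purify with Argonaute. My virus may differ, but I'll tally any such reads separately, keeping other terminal reads as possible siRNAs.
3. I'll recalculate pulldown enrichment and knockdown response for each class, normalising to miRNAs. Internal 22-mers nearing twelvefold and falling on knockdown would be good evidence for RNAi.
4. I'll look for duplexes with 2 nt 3′ overhangs, and phasing from the termini, since whole segments blur local registers.

If the terminal reads remain ambiguous, I'll remake two control and two knockdown libraries with randomised adapters. If loading is the main doubt, paired periodate-treated and untreated libraries are better, provided endogenous siRNAs prove protected in these cells.

For Friday, I can say this is compatible with RNAi, but antiviral activity is unproven. That needs stronger Dicer or Argonaute depletion with infectious titres.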